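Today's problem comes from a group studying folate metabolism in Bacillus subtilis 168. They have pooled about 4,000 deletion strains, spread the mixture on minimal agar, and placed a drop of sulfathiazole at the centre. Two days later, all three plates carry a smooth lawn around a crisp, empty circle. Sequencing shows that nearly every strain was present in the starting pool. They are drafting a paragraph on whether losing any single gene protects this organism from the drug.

Keep those plates incubating for at least a week, and record the present result as inconclusive. Sulfathiazole is a sulfonamide, and in E. coli, mutants resistant to this class can need about seven days to appear, although two days serves for other classes.

Why does the lawn mislead us? It grows where there is hardly any drug. A resistant cell inside the circle may still be partly inhibited, dividing far too slowly to be seen yet. Three plates read too early will agree perfectly, and good coverage cannot help. Nor can you predict the delay from drug-free growth, which may be normal.

Here is the procedure. First, check the inoculum, aiming for ten million cells per 10 cm plate. Divide cells by strains, then multiply by the fraction of the plate occupied by the selective band just inside the zone edge. With a band of roughly 200 square millimetres, you get about sixty cells per strain.

Second, run parent-only plates for the same duration, restarting both sets if these were omitted. They show what spontaneous mutation and fading inhibition produce.

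Third, photograph at 48 hours, protect the agar from drying, and keep counting. Seven days is a working figure from one species on one medium, and the minimum wait is unknown. For Bacillus, follow the full week and score when the excess of library colonies over controls levels off.

Fourth, sequence up to about 48 colonies per plate, calling a gene only when two or more separate colonies carry its deletion.

Finally, mix each candidate 1:500 with its parent, repeat with the same long incubation, and test four colonies from the zone. Recovering the mutant three or four times is strong confirmation.

If the circle stays empty, say that no resistance was detected under these conditions. Tiny effects, essential genes and deletions that disturb their neighbours can still escape you.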